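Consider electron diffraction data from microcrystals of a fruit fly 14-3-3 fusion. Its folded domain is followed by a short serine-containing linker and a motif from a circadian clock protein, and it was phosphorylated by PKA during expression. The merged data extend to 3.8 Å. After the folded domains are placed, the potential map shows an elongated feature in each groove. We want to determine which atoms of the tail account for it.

Begin with what produces the feature. The kinase acts on accessible residues, apparently including linker serines whose arginines lie downstream. Reversing such a segment puts those arginines on the side where a normal motif has them. Because 3.8 Å data blur side chains, either arrangement can yield a similar feature, and fitting a known complex cannot choose between them.

Covalent connectivity survives the blurring. Number the conserved C-terminal tryptophan zero. Each residue adds at most about 3.5 Å, so candidate n requires d ≤ 3.5 × n Å, where d separates the two alpha carbons. Evaluate this for every tail serine and threonine and every nearby subunit, including symmetry mates.

The inequality rejects only candidates that are too early. Rejecting a later one requires the actual path, so trace it in a peptide-free map and count its residues. A continuous path too short for the intended site indicates the linker. Since direction is also unknown, refine each survivor both ways under identical conditions and compare omit maps for each groove. Equal fits leave the assignment ambiguous.

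Finally, a linker without serine or threonine offers no competing site. Making one both prevents the problem and tests this explanation, which remains thinly supported.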